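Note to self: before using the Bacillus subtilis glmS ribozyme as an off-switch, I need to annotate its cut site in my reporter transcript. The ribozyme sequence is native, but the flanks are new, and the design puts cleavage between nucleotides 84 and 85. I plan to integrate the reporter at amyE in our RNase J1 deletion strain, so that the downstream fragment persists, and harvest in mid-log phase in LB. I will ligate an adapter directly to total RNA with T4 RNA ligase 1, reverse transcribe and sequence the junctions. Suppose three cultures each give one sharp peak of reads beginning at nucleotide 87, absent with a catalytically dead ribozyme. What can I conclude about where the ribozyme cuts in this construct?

Begin by counting. Cleavage between nucleotides 84 and 85 gives a downstream fragment starting at 85, so reads starting at 87 are two nucleotides short. Before moving the annotation, ask which molecules could have entered the library.

The glmS ribozyme cuts by using a 2′ hydroxyl to attack the neighbouring phosphate. This leaves a cyclic phosphate on the upstream fragment and a 5′ hydroxyl on the downstream one. T4 RNA ligase 1 needs a 5′ phosphate to attach your adapter, and your protocol has no kinase step. The immediate cleavage product should therefore be invisible, and whatever you captured must have acquired a phosphate some other way.

Could the new flanks have shifted the cut? They might impair folding, but the native core positions the reactive bond, and even a shifted cut would leave a hydroxyl. Could reverse transcriptase have stalled at 87? That would not produce a true adapter junction. Random breakage is also a poor explanation for one sharp peak in three cultures.

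The dead ribozyme seems more persuasive, but it shows only that the peak depends on catalysis. An end made by processing the cleaved fragment would disappear in that control too. Deleting RNase J1 removes the main route of decay while leaving other nucleases, and removal of two nucleotides could expose a ligatable phosphate. Even a minor processed population could then dominate your reads, reproducibly.

You could thus conclude that there is a cleavage-dependent, ligatable end at 87, but you would not have located the cut. My reading is cleavage at 84/85 followed by trimming, so keep that annotation and mark it as predicted. As the one check, split the RNA and ligate with and without T4 polynucleotide kinase and ATP, looking for a peak at 85 that appears after treatment. I am very sure that the original protocol misses the direct product, and fairly sure that the designed site is right, although the trimming remains an inference.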